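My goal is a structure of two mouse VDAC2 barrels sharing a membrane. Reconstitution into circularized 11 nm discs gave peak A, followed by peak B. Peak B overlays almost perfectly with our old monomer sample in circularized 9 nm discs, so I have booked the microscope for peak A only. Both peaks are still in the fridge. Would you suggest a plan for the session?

Freeze grids from each peak and load B first. The overlay does not make B a monomer, since two barrels in a larger belt can elute with one barrel in a smaller belt. Within a fixed perimeter, the second VDAC2 displaces lipid, which can leave a tight oval that trails the round, lipid-rich monomer disc. Imaging only A could therefore miss your target.

Support for this behavior across proteins and scaffolds is thin. Collect a short dataset on both, count barrels in the class averages, and give the remaining time to whichever contains pairs.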